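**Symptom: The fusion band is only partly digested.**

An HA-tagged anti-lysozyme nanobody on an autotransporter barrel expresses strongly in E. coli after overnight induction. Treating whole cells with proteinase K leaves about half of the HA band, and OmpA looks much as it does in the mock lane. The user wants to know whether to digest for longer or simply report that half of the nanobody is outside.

**Possible cause:** The missing half may have been internal. Hard-to-export fusions can make the envelope leaky, and OmpA may stay about 90% intact even when soluble periplasmic proteins drop by almost half.

**Action:** Before changing the digestion, reprobe these same lanes for SurA. Empty-vector cells cannot substitute, because they lack the stress of the fusion. Calculate treated/mock for HA and SurA.

**Decision:** If the two agree within replicate scatter, you have not shown display. Accept only HA loss that clearly exceeds SurA loss, and verify it by anti-HA immunofluorescence without permeabilization.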